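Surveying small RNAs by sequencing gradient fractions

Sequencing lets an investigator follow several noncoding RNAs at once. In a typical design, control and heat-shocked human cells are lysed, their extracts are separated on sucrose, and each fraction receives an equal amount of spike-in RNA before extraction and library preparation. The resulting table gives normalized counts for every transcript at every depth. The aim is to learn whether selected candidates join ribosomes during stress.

Deeper sequencing cannot recover a contact that broke in the tube. A loosely held RNA leaves the ribosome during extraction or sedimentation and is counted as free. Even the light cross-linking used for translation factors may lose much of it, so establish a sufficient dose before making libraries.

Expose cycloheximide-treated cultures to 0, 0.5, 1, 2 and 3% methanol-free formaldehyde for 10 minutes at room temperature. Add glycine to 100 mM and wash in cold PBS. Strongly fixed cells resist detergent, so also sonicate them on ice, starting with five 10-second bursts at about 30% output. Their polysomes remain detectable.

Run the gradients, digest the fractions with proteinase K and heat, and assay each candidate. Divide its signal from 40S downward in the tube by its total. Increase fixation until this ratio stops rising or further increases spoil lysis, even though peaks widen. Expect to need roughly 2%, but verify this in both conditions because it has not been widely tested.

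Include an unrelated small RNA to reveal bystander capture, confirm candidates by unfixed pulldown, and describe the outcome as comigration.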